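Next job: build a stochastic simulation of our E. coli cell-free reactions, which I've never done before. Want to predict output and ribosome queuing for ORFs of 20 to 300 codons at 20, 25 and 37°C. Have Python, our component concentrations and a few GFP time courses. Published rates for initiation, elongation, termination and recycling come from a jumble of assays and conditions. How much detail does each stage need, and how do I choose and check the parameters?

I'd write a Gillespie simulation of ribosomes moving along mRNAs, each covering about ten codons and drawn from a finite shared pool. Keep it small, because GFP curves will constrain only two or three parameters.

- Make initiation one step, proportional to free ribosome concentration and allowed only when the start site is clear. Begin around one event per 10 to 100 seconds per mRNA.
- Give elongation one step per codon at a uniform rate. Try 1 to 4 codons per second at 37°C, well below the 10 to 20 in cells. Add codon dependence only if comparing sequences.
- Keep termination and recycling as separate steps that both block the stop codon, initially scanning 1 to 30 seconds each. They matter most for short ORFs, since 20 codons hold only about two ribosomes.
- Between those two, add a blocking wait for the ribosome to become able to rotate, which extra RF3 cannot shorten. With RF1, start at 15 to 30 seconds at 20°C, a few seconds at 25°C and under one at 37°C. These values are uncertain, especially for RF2 and long proteins, so also run without the wait.
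- Handle transcription, mRNA decay, declining activity and GFP maturation with simple deterministic equations.

Prefer published rates from complete E. coli systems with similar free magnesium and temperature, and convert them to your factor concentrations using kcat and Km where available. Take termination times from assays that follow ribosomes carrying peptidyl-tRNA through to release factor departure. Peptide-free ribosomes that rebind RF1 skip the wait, so their timing can be tenfold too short at 20°C, even with peptide release added. Treat remaining disagreement between papers as your uncertainty range. Give each stage its own temperature dependence, because one shared factor merely rescales time and cannot change the queues. Apart from that wait, start with a Q10 of 2 to 3 and test steeper values near 20°C.

Check the code first: with rare initiation, output should match the initiation rate, and transit time should equal the summed step times. Then fit initiation and reaction lifetime to GFP calibrated in molar units, holding one curve back. Measure maturation separately at each temperature by adding chloramphenicol and following the remaining rise.

Finally, sample parameters across their ranges to see which predictions survive, using Numba if it runs slowly. GFP alone says little about termination or queuing, so the most useful new data would be time courses for one short ORF at 20 and 37°C, with an mRNA titration and with extra release factor and RRF.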